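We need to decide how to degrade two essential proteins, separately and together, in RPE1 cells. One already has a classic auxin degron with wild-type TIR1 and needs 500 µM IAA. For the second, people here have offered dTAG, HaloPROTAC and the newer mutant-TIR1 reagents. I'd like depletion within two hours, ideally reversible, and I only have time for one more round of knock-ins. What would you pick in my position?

I'd pick dTAG. It is independent of your auxin system, so you can deplete either protein or both after one knock-in round. Mutant-TIR1 reagents would act on your existing degron too, and HaloPROTAC is often slower.

Tag both alleles with FKBP12 F36V at a terminus known to tolerate fusions, and titrate dTAGV-1 from 50 to 500 nM, with dTAG-13 as backup. Many targets disappear within two hours, but check several homozygous clones by western blot at 30, 60 and 120 minutes. Avoid puromycin selection, since hTERT RPE1 cells are often already resistant.

The compromise is reversibility, because recovery after dTAG washout can take a day or more. Use the lowest effective dose, and plan rescue experiments around the auxin-tagged protein where possible. Include untagged cells treated with both compounds.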